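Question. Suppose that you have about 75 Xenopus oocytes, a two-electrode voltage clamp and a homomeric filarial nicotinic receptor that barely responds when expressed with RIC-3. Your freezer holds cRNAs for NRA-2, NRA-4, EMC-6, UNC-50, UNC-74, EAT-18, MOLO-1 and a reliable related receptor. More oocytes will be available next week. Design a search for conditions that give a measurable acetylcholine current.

Model answer. There are more candidates than the material can test properly, which invites trying everything at once. Yet group testing assumes that an active member stays active in company. When all the members act on the same machinery, they may get in each other's way.

These candidates would share one cell's capacity to translate RNA and assemble receptors, and either step might suffer. A silent pool could thus eliminate seven proteins, including some that work.

Since helpers that restore current individually can lose that effect when pooled, I would economise by shortlisting. I would inject five groups of 15: the reliable relative, the test receptor with RIC-3, and that baseline with NRA-2, with NRA-4 or with EMC-6. NRA-2 has the best support, though the evidence is thin, and the four omitted proteins are less promising. Each oocyte would receive 12.5 ng of each cRNA in 50 nL. I would compare groups side by side with 100 µM acetylcholine through at least day three. Next week I would confirm the leader, then add further helpers individually, retaining only those that raise its current.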